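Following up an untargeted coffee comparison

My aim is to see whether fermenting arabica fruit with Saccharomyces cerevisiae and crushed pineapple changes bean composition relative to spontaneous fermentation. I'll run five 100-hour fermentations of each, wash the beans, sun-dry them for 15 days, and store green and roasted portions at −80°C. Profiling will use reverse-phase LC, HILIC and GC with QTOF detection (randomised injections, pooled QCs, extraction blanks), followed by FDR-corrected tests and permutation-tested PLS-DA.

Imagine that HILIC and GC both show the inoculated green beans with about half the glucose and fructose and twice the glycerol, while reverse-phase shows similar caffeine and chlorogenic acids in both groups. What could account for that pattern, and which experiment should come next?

Less hexose and more glycerol makes me think of yeast metabolism. Saccharomyces consumes glucose and fructose and makes glycerol to balance its redox state and cope with osmotic stress. Over 100 hours, depleting sugars around the seed would favour their loss from it, while glycerol could diffuse inward. Caffeine and chlorogenic acids are largely retained in seed tissue and are poor substrates for this yeast, so their stability fits.

Could instrument drift produce the pattern? It would have to create twofold differences that follow treatment despite randomised injections, run in opposite directions for different compounds, and escape the pooled QCs. It would also have to do so in both HILIC and GC, which use different separation and sample preparation. I can dismiss that.

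I also wonder about residual fermentation liquid on the beans. Washing should remove most of it, and a thin remaining film is unlikely to explain both changes. My more substantial concern is attribution, because yeast and pineapple were added together. Pineapple brings sugar, acid and its own microbes, and the living seed can alter its metabolism in response to acidity, ethanol and low oxygen. Those effects could contribute appreciably, although they would still be real effects of the combined treatment.

I would therefore read this as a real compositional change, most likely from greater yeast fermentation and exchange of small solutes with the bean. Next I would run a two-by-two fermentation with neither addition, yeast alone, pineapple alone and both, using one fruit lot and identical drying. I would quantify glucose, fructose, sucrose and glycerol against labelled standards in the liquid and washed beans over time, and in beans after drying, alongside ethanol, pH and yeast counts. If I am right, yeast alone will reproduce much of the pattern, with glycerol rising in the liquid before the beans.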